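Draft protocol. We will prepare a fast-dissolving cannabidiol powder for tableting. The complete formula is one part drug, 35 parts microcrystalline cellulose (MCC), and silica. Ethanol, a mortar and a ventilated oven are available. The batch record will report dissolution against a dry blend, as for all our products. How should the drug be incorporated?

Comments. The customary method dries the drug solution on all the solids together. Since drying can reorganise a mixture and alter its release rate, it is fair to ask whether any solid should wait until afterwards. With ezetimibe on croscarmellose, MCC is needed only for flow, and including it before drying can slow release.

That concern involves a separate swelling carrier that could be loaded alone. This formula has none: MCC is itself the carrier. Cannabidiol dried onto about this much MCC with silica, without surfactant, can dissolve around twice as fast as a dry blend. Results with MCC vary among labs, and your routine record already supplies the check. Use the customary method.

1. Dissolve the cannabidiol in ethanol.
2. Mix the solution into the MCC and silica.
3. Dry and sieve.
4. Record dissolution against the dry blend as planned.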